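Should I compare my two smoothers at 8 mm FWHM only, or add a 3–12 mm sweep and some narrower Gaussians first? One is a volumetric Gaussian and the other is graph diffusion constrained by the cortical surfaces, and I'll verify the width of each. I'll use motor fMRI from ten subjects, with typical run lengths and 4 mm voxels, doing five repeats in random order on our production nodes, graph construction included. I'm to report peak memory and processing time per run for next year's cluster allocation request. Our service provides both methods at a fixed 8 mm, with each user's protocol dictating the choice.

An allocation request needs the cost of the jobs that will actually run, and your service runs both smoothers at 8 mm. What could make a benchmark at that width misrepresent next year's demand?

Say graph diffusion comes out slower and hungrier, as seems likely. A busy node or a cold file cache could produce that impression, but five repeats in random order make it unlikely that either would consistently penalize one method. Diffusion could also be running more iterations than it needs and oversmoothing, but you are verifying the achieved widths. Graph construction might dominate the cost, yet that is work the cluster has to do, so it belongs in the figure.

Say instead that the methods cost about the same, or diffusion looks surprisingly cheap. Omitted setup would be the obvious explanation, and you have included it. Unusually short runs or faster hardware could also flatter the result, but you are using typical run lengths on production nodes. Ten subjects give a reasonable view of anatomical variation in graph size, and the motor task itself has essentially no bearing on the arithmetic.

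Do the 4 mm voxels argue for a sweep? An 8 mm kernel spans only two voxels at half maximum, and the Gaussian will mix signal across sulci in a way the constrained method is designed to avoid. Narrower Gaussians would be useful if you were asking whether better localization came from respecting anatomy or merely from less effective smoothing. However, you are reporting time and memory, and users' protocols determine which method they run, so that answer would change no job.

Would a sweep at least improve the cost estimate? Diffusion time can grow with width, so you might get an interesting curve, but you would read only its 8 mm point. The 3 mm end is also narrower than a voxel.

Compare the two at 8 mm only, as designed, and report peak memory and processing time per run for each.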